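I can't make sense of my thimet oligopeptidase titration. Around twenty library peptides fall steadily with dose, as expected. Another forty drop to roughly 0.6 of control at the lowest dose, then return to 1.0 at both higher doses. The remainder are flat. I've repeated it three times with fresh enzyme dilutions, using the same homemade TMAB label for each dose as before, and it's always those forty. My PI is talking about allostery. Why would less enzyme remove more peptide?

It probably doesn't. Your lowest dose always got the same TMAB label, so a bad batch of that label would reproduce this dip every time. Allostery is a poor fit for forty peptides falling by the same amount and recovering completely.

These are the causes I'd consider, likeliest first:

- Reagent impurities, such as iodine left from the methyl iodide synthesis, are iodinating tyrosine or histidine, and others may be cyanylating cysteine. Check whether the forty share those residues, then look in that channel for gains of 125.90 or 251.79 Da, usually eluting later, and 25.00 Da on cysteine. Hydroxylamine won't reverse iodination, so remake the tag, exchanging iodide for chloride before activation.
- The reagent is partly hydrolyzed and labels incompletely. You would find unlabeled or partly labeled forms, especially of lysine peptides. Use fresh, dry reagent and maintain pH 9.5.
- Extra tags remain on tyrosine as esters. Fresh hydroxylamine at pH 9 after pooling should remove them.

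The experiment to show your PI is the same titration with the labels rotated, alongside a no-enzyme sample split across all the tags. If the dip follows the tag and appears without enzyme, it's chemistry. If it stays with the dose, check that dilution's buffer and tubes for adsorption losses before invoking allostery.

Your twenty steadily falling peptides are probably real substrates. Still, leave every peptide containing tyrosine, histidine or cysteine out of your fits, even among those twenty, since side reactions deplete the unmodified form you measure. Readmit them only when the no-enzyme test shows equal channels and negligible side products. For the other peptides, use the suspect channel only if they pass that test.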